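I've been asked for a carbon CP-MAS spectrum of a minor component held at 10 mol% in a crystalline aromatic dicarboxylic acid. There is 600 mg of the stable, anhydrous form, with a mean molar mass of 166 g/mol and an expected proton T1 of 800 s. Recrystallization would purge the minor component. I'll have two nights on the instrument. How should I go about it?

The awkward pairing is a faint target and a sluggish return to equilibrium. Faint targets need many repeats, and slow recovery rations them. With these protons I'd collect only about forty scans a night, and would probably hand back a spectrum of the host alone.

I need faster relaxation without dissolving anything. Dry milling with copper(II) chloride can reduce an aromatic amide's T1 from over 1000 s to about 1 s without changing its form, probably by way of spin diffusion. My acid also has a network of coupled protons, so it's worth trying. Still, the evidence covers just one system, and an acid might react with copper.

I'll commit only 100 mg, with 1.3 mg of anhydrous CuCl2 for 1.6 mol%, milled dry at 30 Hz for 30 minutes. Powder diffraction before and after should reveal any new phase or substantial amorphization, in which case I'll try a fresh portion more gently. Saturation recovery over 0.01–30 s, with some far longer points, will tell me whether the whole sample relaxes faster. If it does, and the host's shifts and linewidths hold up, I'll use both nights with a delay of 1.3 times the new T1.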